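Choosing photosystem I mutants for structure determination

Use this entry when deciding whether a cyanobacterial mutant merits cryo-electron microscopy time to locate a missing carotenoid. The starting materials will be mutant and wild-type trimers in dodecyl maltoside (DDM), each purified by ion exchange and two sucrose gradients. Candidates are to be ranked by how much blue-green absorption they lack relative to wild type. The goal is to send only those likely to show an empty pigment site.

Repurify the wild type and every candidate before ranking. Synechocystis trimers can retain unequal amounts of loosely bound carotenoid at this stage. A surplus in the wild type gives a 350–520 nm deficit even when the mutant has all its structural carotenoids, so one such reference could make a whole panel look promising. The behavior is established for one mutant and its wild type, and should be considered possible for any new candidate.

1. Scan each sample at room temperature, at an optical density of 0.8 at 680 nm, in 30 mM Tricine-NaOH pH 8, 15 mM NaCl, 0.05% DDM. Archive the scans, because later steps would erase any real strain difference in loose pigment.
2. Dilute each stock to 50% with 30 mM Tricine-NaOH pH 8, 75 mM NaCl, 0.05% DDM. Include the wild type, since the excess may be in the reference.
3. Load onto 10–30% sucrose gradients in the dilution buffer and spin at 242,832 × g for 12 hours. This is the decisive step, as it largely removes the loose-carotenoid signal. Solvent extraction is no substitute, because it measures both pools together.
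4. Collect the trimer bands and scan as in step 1, so that the stages are comparable.
5. Normalize each spectrum to its 550–750 nm area and multiply by that complex's chlorophylls per monomer, using 95 for Synechocystis wild type. This bases the scale on chlorophyll, away from the carotenoid bands.
6. Subtract wild type from mutant at each stage and overlay the curves. The red difference should be nearly unchanged. If it moves, look for damage or free chlorophyll before ranking that sample.
7. Drop candidates whose blue-green deficit alone disappears, because that pattern indicates loose pigment.
8. Follow up persistent deficits with pigment analysis and independent preparations, and book microscope time for the mutants whose carotenoid loss holds up.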